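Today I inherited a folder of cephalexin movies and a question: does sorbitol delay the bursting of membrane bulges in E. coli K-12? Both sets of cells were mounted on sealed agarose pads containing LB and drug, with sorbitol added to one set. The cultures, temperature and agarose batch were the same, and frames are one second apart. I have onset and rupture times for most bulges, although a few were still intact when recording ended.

Would anything besides sorbitol lengthen these times? Under perfusion I would worry, because flow can detach bulges, which then stop growing and persist. That would call for a matched flow-only control and for scoring detachment separately. But both groups here sat on sealed pads, with no stream to pull bulges away, so the pads without sorbitol are already the right control. I will compare onset-to-rupture times directly, censor the bulges that outlast the movie, and report survival curves with bootstrap intervals and a log-rank test.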